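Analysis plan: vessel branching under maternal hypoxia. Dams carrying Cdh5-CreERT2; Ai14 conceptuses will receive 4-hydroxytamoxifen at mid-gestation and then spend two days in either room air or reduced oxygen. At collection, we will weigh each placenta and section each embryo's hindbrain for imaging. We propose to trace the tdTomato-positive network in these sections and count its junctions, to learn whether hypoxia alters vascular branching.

Vessels will be traced directly from tdTomato. This driver can mislead in the placental labyrinth, where it also labels trophoblast bordering maternal blood and fetal vessels must be identified by Endomucin. Our images, however, will come from the hindbrain, which contains no trophoblast, and the placentas contribute only their weights. A trophoblast co-stain is therefore unnecessary. We will apply the same segmentation settings to both groups, calculate junctions per unit of vessel length for each embryo, and compare oxygen conditions with the litter as the experimental unit.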